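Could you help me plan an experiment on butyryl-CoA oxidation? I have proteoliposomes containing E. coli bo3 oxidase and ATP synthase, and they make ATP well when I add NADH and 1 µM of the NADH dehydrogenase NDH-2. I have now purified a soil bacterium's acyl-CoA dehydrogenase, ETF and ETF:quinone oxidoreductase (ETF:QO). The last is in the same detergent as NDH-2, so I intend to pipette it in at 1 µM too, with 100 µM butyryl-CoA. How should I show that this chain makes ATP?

Make a new batch with ETF:QO present before you remove the detergent. Pipetted onto finished vesicles, it will carry electrons, but from roughly 0.5 µM it can impair ATP synthesis, so a working pathway could look inactive. Success with NDH-2 does not predict otherwise, even in the same detergent. Proton leak is the likely explanation, though it is unclear whether detergent or protein insertion causes it.

1. Prepare 100 nm liposomes of DOPC, DOPG, DOPE and cardiolipin (60:20:10:10 by weight), with 15 nmol ubiquinone-10 per mg lipid, in 10 mM HEPES pH 7.8 and 50 mM KCl.
2. Bring 400 µL at 10 mg/mL to 0.5% sodium cholate and keep it on ice for 10 minutes.
3. Add about 200 µg ATP synthase, 35 µg bo3 oxidase and 120 µg ETF:QO, in that order. Make up to 500 µL and hold at 4 °C for 15 minutes. Prepare a matching batch lacking ETF:QO.
4. Pass each through a cold desalting column, spin for an hour at 100,000 × g, and resuspend in 200 µL.
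5. Set up assays at 32 °C with 3 mg/mL lipid, 2 mM ADP, 10 mM phosphate and 12.5 mM magnesium chloride.
6. Confirm that both batches make similar ATP with NDH-2 and NADH. Titrating ETF:QO into the control batch will reveal your own limit for late addition.
7. In fresh reactions, add about 4 µM each of ETF and dehydrogenase, then 5 mM butyryl-CoA. Record oxygen consumption to verify electron transfer.
8. Measure ATP with and without gramicidin, and report the difference.

Yields may be only around 1% of the theoretical maximum, so your proposed 100 µM substrate could leave you near background. If coupling is sound but gramicidin-sensitive ATP is missing, check the dehydrogenase's turnover before remaking the vesicles.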